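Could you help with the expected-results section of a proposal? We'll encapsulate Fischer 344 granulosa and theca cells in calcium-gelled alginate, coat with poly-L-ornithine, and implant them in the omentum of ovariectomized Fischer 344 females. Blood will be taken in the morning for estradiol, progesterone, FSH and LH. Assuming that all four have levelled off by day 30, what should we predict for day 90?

Most reviewers would think first of rejection, which is unlikely with donors and hosts from one inbred strain.

The weaker link is using a one-month plateau to forecast three months inside an artificial matrix. The body can go on altering such a material long after the cells have settled, and cells can survive in altered surroundings while doing less of one job.

Here the matrix is calcium alginate, and the vulnerable job is making estradiol. It can begin to fall around day 40-60 and keep falling through day 90, though remaining above untreated levels. Meanwhile progesterone can stay flat, FSH and LH suppressed, and the capsules intact, with mostly live cells and little fibrosis. Predicting four flat lines could therefore overstate late estradiol, and three of your assays would seem to bear you out.

I would write that a partial late fall in estradiol is possible, with progesterone unchanged. Don't put a size on it. Labs disagree for unknown reasons, and uncoated calcium beads under the skin can sustain output for twelve weeks.

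To find out what yours do, measure estradiol weekly through day 90, alongside ovary-intact and empty-capsule controls. Consider an otherwise identical group gelled with strontium chloride, which on limited evidence can prevent both the fall and visible calcification. Stain early and late explants with von Kossa. If mineral and declining estradiol appear only with calcium, you will have implicated the gel, although calcification itself would remain an unproven mechanism.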